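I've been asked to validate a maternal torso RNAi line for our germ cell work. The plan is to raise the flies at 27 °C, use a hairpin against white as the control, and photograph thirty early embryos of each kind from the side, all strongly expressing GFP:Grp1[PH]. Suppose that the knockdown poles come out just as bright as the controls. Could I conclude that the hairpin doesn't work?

I would be treating a surviving pattern as proof of surviving activity. That only holds if the pattern vanishes when the activity is truly gone. A binding reporter in large supply needn't oblige, since anything else it sticks to can keep the picture looking much the same.

So what would a perfect knockdown look like? Presumably like an embryo with no maternal Torso, and there this sensor still marks both poles and appears to extend further. It might be occupying other phosphoinositides, although folded membrane or PIP3 made independently of Torso could also contribute. Either a useless hairpin or an excellent one could give me bright poles, and I might throw away a good line.

To see Torso loss with this sensor, I need membrane-to-cytoplasm ratios from single buds, on a mitotic clock. I'll include a histone marker, glue the embryos posterior down, and record 20 µm stacks every 30 seconds, covering the 300 seconds up to cycle 10 metaphase. Each embryo gets one bud average per frame. Mutants appear normal 150 seconds before metaphase and lower at metaphase itself, though the evidence is slim, so I'll run torso mutants alongside. I'll plot all three curves and judge the hairpin at metaphase, provided that the mutants separate from controls there.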